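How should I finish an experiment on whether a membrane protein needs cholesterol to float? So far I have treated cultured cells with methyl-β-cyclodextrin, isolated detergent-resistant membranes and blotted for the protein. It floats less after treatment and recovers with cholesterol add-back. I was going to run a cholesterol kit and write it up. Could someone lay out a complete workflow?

The most useful addition is to measure phosphatidylcholine and sphingolipids too. Their shares can fall under mild conditions that displace proteins yet leave bulk cholesterol looking normal. Add-back can work even then, perhaps by compensating for them, so your kit and rescue cannot settle what was extracted.

1. Set up vehicle, treated, add-back and time-matched recovery dishes in parallel with those for gradients. Recovery dishes show what returns without added cholesterol. Do at least three independent experiments.
2. Wash and homogenize the cells, clear the nuclei, and spin at 100,000 × g for one hour without detergent. Assay the pellet for protein and cholesterol. Blot total target and flotillin to tell movement from loss.
3. Make chloroform and methanol extracts from every condition. Quantify phosphatidylcholine and sphingolipids by mass spectrometry, or by thin-layer chromatography with standards and densitometry in the linear range.
4. Convert each lipid to an amount per milligram of protein, then compute 1 − treated/vehicle. Percentages alone mislead because removing one class inflates the rest.
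5. Run the gradients even if cholesterol has not budged, without automatically increasing the dose. For target and flotillin, divide buoyant signal by the sum over all fractions.

If cholesterol is the only lipid lost, and add-back brings it and flotation to baseline, you have support for cholesterol loss as the cause. If others drop or go unmeasured, call the effect cyclodextrin-sensitive and reversed by cholesterol loading. Look for excess cholesterol or still-depleted lipids after add-back, since either could mean compensation. To establish cholesterol's role, lower it another way, such as by inhibiting synthesis, and look for the same shift.

The evidence for this pattern is limited and varies among labs, so check it in your own cells. Similar doses often remove plenty of cholesterol, and bulk assays can miss a loss restricted to the plasma membrane.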